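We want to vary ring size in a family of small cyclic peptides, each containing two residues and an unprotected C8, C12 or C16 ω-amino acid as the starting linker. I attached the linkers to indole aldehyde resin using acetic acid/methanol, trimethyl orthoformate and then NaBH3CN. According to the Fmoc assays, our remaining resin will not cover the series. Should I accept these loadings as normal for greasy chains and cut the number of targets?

Hold on to your targets until you have tried molecular sieves as the water scavenger. It is tempting to blame the chains or the acid, but in this solvent a generous charge of 3 Å sieves can load around three times as much as orthoformate. This is not well established across chain lengths, so compare each new assay with your existing one.

1. For each 150 mg of resin, take 20 equivalents of linker fully into 7.5 mL of glacial acetic acid.
2. Mix with the resin, 5 g of sieve beads and 5 mL of dry methanol. Agitate horizontally for 18 hours at 37 °C.
3. Separate the suspension from the sieves by decanting, and chase out leftover resin with the same liquid.
4. Stir with NaBH3CN (30 equivalents in 2.5 mL of dry methanol) for 18 hours at ambient temperature. Keep it vented in the hood for hydrogen and HCN, and use the cyanide waste stream.
5. Clear the dust with methanol, dry, install Fmoc and reassay.

Your linkers are all longer than C6, which favors cyclization, but check ring closure separately because good loading does not ensure it.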